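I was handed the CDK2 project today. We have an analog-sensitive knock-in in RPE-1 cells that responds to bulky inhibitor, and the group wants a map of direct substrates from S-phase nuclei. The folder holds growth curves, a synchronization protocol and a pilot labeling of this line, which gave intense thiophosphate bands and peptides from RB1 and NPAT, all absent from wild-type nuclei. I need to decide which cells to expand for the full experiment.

Can this line label well enough? The inhibitor response alone would not tell me. Some knock-ins are easily inhibited yet put very little thiophosphate on their targets, perhaps because the kinase is scarce or its sites are already occupied. I would then see faint specific bands or miss familiar substrates, and I would express extra AS kinase and check that it bound its cyclin.

The pilot settles this. These very cells gave a strong signal that depended on the edited kinase, and RB1 and NPAT are established CDK2 targets. Adding kinase would cost time and risk labeling proteins that CDK2 normally leaves alone.

I will expand the knock-in as it is and prepare three synchronized replicates, each with about 1 mg of nuclear protein. Labeling will follow the pilot conditions. My controls will be wild-type nuclei with analog and knock-in nuclei with plain ATP. I will keep sites seen in every replicate and no control, compare them with inhibitor phosphoproteomics, and confirm the important ones using purified enzyme.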